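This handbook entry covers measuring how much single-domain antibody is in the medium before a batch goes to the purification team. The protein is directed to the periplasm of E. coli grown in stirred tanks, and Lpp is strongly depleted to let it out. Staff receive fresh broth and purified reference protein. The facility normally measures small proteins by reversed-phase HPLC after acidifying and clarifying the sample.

1. Pellet the cells and keep the supernatant unfiltered and unacidified. Shed vesicles may enclose product, hiding nearly all of it from acid-based HPLC.
2. Heat it in SDS buffer, because detergent dissolves vesicles.
3. Run a Tricine gel with reference dilutions for calibration, and stain with Coomassie. Within the linear range, band micrograms per microliter of original supernatant gives g/L.
4. Accept HPLC only after it matches the gel on early, middle and late tank samples. Free spikes cannot test extraction, and this problem, known from one peptide, may or may not affect antibodies.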